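Trimming a protein's tail is meant to reveal how much the last residue contributes to binding the adaptor 14-3-3. In cells, however, the trim also hinders attachment of a phosphate that binding requires. The two defects combine, and look like a complete loss of affinity.

Likewise, the S94A mutation is used to separate the gene regulator YAP from its partner TEAD. It also weakens association with another partner, SRF, so responses can vanish that never needed TEAD. In both cases one site serves two functions, and only one appears in the explanation.

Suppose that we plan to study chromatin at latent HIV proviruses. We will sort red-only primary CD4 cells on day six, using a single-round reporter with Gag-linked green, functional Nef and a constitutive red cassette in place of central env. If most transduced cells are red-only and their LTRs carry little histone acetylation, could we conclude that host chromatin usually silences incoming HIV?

That would not yet follow. Central env is another site with two functions, since it also lies between the tat/rev coding exons. As the trimmed tail loses its phosphate, this reporter can lose much of its Tat and Rev. The sorted population could then be swollen with artificially silent cells, and low acetylation could itself reflect scarce Tat. Unlike those protein mutations, the troublesome alteration can simply be moved. Evidence across labs is mixed, so establish what your reporter does before sorting.

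1. Choose a version with the cassette downstream of the second tat and rev exons and env separately inactivated. Accept losing Nef.
2. Transfect each version beside its parent, and measure spliced tat/rev RNA relative to gag.
3. Test PMA and ionomycin. Suspect the construct if a weak response accompanies low RNA.
4. Use several doses and compare versions at matched total infection, because the latent fraction drops as inoculum increases.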